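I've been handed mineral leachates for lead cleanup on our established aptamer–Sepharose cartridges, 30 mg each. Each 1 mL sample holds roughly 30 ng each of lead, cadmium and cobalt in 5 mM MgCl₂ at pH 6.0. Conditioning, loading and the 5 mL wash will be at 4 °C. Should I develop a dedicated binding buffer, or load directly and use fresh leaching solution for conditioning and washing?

Traces of metal will meet a great deal of surface, which gives me pause. Abundant weak sites can collect solutes indiscriminately, provided the liquid leaves those sites available. In dilute HEPES or sodium chloride, that happens on these cartridges: lead sticks whatever the DNA sequence, and cadmium and cobalt come along.

But these leachates are already in 5 mM magnesium chloride at pH 6.0, the very medium known to suppress that background, probably because magnesium occupies the sites. With the planned wash, I can expect about 80% of the lead and under 15% of the other two metals, while control DNA would yield only about a tenth of the lead.

A new buffer would buy me nothing. I'll load directly, wash with the leaching solution and elute with EDTA as usual.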